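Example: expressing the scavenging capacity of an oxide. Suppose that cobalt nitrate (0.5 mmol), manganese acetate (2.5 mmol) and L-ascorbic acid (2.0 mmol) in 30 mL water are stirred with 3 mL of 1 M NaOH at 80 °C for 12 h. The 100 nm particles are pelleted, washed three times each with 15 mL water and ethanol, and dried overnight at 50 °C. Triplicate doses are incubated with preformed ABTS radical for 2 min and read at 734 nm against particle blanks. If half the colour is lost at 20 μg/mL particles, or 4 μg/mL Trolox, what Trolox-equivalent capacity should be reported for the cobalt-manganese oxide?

Equal bleaching represents equal scavenging, so the capacity is 4/20, or 0.20 g Trolox per gram of particles. With a Trolox molar mass of 250 g/mol, this is 0.80 mmol/g.

Leftover ascorbic acid deserves a thought, because it also reduces ABTS radical within seconds, and a particle blank would not correct for that. It is about as effective as Trolox per mole, so explaining the result would require 0.80 mmol/g, or about 14% of the powder's mass.

Could that much remain? Ascorbate is very soluble in water. If each pellet retains roughly 0.5 mL of liquid, three 15 mL water washes dilute it more than 20,000-fold. Even if all 2.0 mmol survived the heating, only about 0.1 μmol would remain before the ethanol washes, compared with the 80 μmol needed for each 100 mg of product.

Surface-bound ascorbate could resist washing, but there is little room for it. Solid 100 nm oxide particles have roughly 12 m² of surface per gram. A full layer at two or three molecules per square nanometre holds about 0.05 mmol/g, only some 6% of the measured capacity. That also assumes none oxidized during 12 hours at 80 °C and overnight drying.

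Residual ascorbate is therefore too scarce to explain the bleaching. Report about 0.80 mmol Trolox equivalents per gram (200 mg/g) for the 2 min ABTS assay, with the spread from the triplicates.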